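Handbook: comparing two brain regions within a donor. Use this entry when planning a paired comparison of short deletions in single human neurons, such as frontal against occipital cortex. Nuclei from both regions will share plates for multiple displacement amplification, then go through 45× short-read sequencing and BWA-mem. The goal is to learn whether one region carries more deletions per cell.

Real deletions in these libraries often have a reference-looking read on their own haplotype.

1. Measure recovery of known germline deletions in several cells, because insisting on perfect SNP linkage drops about 30% of phaseable ones. Somatic losses remain unquantified.
2. Repeat with one such read permitted, which roughly halves the misses. Permit no deletion reads on the other haplotype.
3. Set each cell's minimum support for under 10% estimated false discovery, since leniency adds false calls.
4. If recovery climbs substantially, process both regions with that allowance and those cutoffs.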